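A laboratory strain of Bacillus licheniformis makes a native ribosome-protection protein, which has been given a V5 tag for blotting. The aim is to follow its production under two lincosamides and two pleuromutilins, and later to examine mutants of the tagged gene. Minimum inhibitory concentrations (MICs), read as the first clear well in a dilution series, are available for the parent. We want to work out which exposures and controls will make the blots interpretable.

An MIC reflects both the cell's background tolerance and the protein's contribution. For a given drug, call the knockout's MIC K, the parent's P and the tagged strain's T. The native protein multiplies tolerance by P/K, which splits into two factors:

P/K = (P/T) × (T/K).

The first is the loss from tagging, and the second is the protection retained. Nothing forces this split to be equal for drugs sharing a binding site. P/T can be one for a drug and about eight for its analogue, although the evidence is too narrow to say how frequently. The procedure follows from this.

1. Because the split cannot be inferred from another drug, measure P, T and K together for every drug.

2. Because T should lie between K and P, cover K to 2P in twofold steps. With limited space, centre on P/4 and include P/32 or lower.

3. Compute both ratios. The resolution is one dilution, so a ratio of two needs replication.

4. Following induction requires working protection, so require T/K to be well above one everywhere, while allowing P/T to exceed one. A T/K of eight is only an unvalidated guide. Redesign when T approaches K or native activity is the question.

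5. An exposure of P/4 equals 2T when the loss is eightfold, and therefore stops growth. Express doses as fractions of T instead. Induction may peak at just a few percent of T, so map each drug by blot and growth curve.

6. A mutant with MIC M gives P/M = (P/T) × (T/M). Only T/M describes the mutation's effect in this background, so use that and report P/T separately.

Rescaling doses does not guarantee a native induction curve, since impaired protection can alter the response itself. Where that curve matters, measure transcripts in the untagged parent.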